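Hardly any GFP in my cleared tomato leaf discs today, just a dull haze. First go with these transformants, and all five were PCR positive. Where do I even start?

Start with a fresh, uncleared young leaf from each plant, beside wild type and anything known to express GFP. PCR shows the DNA is there, but not that it's expressed. Excite at 488 nm and collect 500 to 530 nm.

- If fresh leaves glow, processing is the problem. Vacuum infiltrate with fresh 4% PFA at pH 7.4 for an hour, clear in ClearSee without alcohol steps, and check after each stage.
- If only the positive control glows, suspect weak expression or lingering Agrobacterium fooling the PCR. Try RT-PCR or an anti-GFP blot, and screen more lines.
- If the control is dark too, check the microscope settings.

Haze that also appears in cleared wild type is autofluorescence. If the discs have browned, add 50 mM sodium sulfite to the ClearSee.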